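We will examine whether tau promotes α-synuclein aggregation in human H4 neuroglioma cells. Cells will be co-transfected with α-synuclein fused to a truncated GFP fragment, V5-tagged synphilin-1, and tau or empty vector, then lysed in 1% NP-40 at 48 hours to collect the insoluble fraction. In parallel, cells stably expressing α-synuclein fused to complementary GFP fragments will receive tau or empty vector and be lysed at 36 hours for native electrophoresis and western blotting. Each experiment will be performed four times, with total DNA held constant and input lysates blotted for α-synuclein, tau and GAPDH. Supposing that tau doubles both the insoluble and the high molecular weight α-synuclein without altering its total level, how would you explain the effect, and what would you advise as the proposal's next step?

The pellet blot measures α-synuclein that sediments after NP-40 extraction, while the native blot measures α-synuclein that migrates slowly. Neither identifies fibrils, but doubling both at constant total protein indicates redistribution into larger or less soluble forms.

The tags could contribute, since the truncated GFP fragment favours inclusion formation and complemented GFP holds partners together almost irreversibly. However, each tag is also present in its empty-vector control, so if tau did nothing, the tags would raise both baselines and leave a ratio near one. To explain the result, tau would have to act through the GFP portions in two different constructs, one requiring no synphilin-1. That is less likely than an effect on their shared α-synuclein, particularly as its acidic tail can bind tau's basic repeat region. The tags limit extrapolation to native protein without undermining the comparison.

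A slower native band could also be a tau–α-synuclein complex rather than a larger α-synuclein oligomer. This could account for some of the shift, but a soluble complex would not explain the doubled pellet signal. Likewise, expressing another protein might burden chaperones and promote aggregation nonspecifically. That burden would need to be substantial, and soluble tau added to cells already overexpressing these constructs is unlikely to double both readouts through load alone, though an unrelated protein would provide an easy check.

The best reading is therefore that tau promotes α-synuclein assembly and insolubility in these models, probably by associating with it and encouraging nucleation or stabilizing assemblies. The next step should test that mechanism by reciprocal co-immunoprecipitation and by probing the pellets and native blots for tau, with a comparably expressed unrelated protein as a control. Tau in the same assemblies would support co-aggregation, while its absence would favour a transient or indirect action. The work can then extend to untagged α-synuclein in neurons, with toxicity measured alongside aggregation.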